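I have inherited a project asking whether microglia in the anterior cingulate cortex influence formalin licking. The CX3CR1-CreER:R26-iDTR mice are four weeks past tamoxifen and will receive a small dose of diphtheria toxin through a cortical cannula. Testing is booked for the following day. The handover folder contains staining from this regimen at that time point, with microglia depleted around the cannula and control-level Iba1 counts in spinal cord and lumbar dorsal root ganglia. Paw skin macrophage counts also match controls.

My first thought is whether next-day testing is too early. With systemic toxin in this line, it would be. Dorsal root ganglion macrophages stay susceptible weeks after tamoxifen, and because they can promote pain, losing them muddles any claim about microglia. In that setting I would hold off until the third day after the last dose, when their numbers have come back and spinal microglia have not.

Here, though, the toxin goes into the cortex, and the ganglia have already been counted at the dose and time I will use. Their macrophages are present. I have no recovery to wait for, and postponing would only give cortical microglia time to refill the area.

I will keep the booking. Receptor-negative littermates will get the same cannula and toxin, which accounts for surgery and infusion. I will check motor performance, inject formalin, and score both phases blind to genotype. Afterwards I will collect tissue as usual to confirm cannula placement and depletion, then compare licking between the groups.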